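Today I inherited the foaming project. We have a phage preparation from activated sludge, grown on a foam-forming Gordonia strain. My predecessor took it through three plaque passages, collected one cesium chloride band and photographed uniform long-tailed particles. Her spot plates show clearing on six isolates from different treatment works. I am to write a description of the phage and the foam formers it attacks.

Ordinarily I would name the phage and copy out her table, but that assumes a purity nobody has measured. Her band shows one density, and her pictures show one shape. Picking plaques works only if phages separate independently, and two different ones can keep turning up in the same plaque. The evidence for that is slim, but here it would mean crediting one phage with another's hosts.

So I need a genome count first. I will treat particles from her assay tube with nuclease, sequence their DNA deeply and assemble every clean read de novo. I must look at all viral contigs and the unmapped reads, because keeping only the best contig could discard a second phage.

If one genome accounts for essentially all viral reads, I can name it. If there are more, I will design primers for each, screen fresh plaque lysates, and regrow and resequence any with a lone marker. Inseparable markers get reported as co-occurring phages.

Meanwhile, my draft will say that the preparation, possibly mixed, cleared six isolates.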